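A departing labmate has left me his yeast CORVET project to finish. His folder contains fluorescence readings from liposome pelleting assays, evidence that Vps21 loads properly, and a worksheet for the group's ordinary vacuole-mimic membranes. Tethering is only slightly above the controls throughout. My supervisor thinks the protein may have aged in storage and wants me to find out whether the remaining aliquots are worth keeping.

These readings cannot condemn the protein. Ordinary vacuole mimics carry 1–2 mol% PI3P, whereas efficient tethering by yeast CORVET takes five to ten times as much. I will retest an aliquot on liposomes with 10 mol% PI3P, subtracting the increase from PC. Everything else in the full dilinoleoyl vacuole-mimic recipe must be there, because a quick PC/PE substitute fails even at that level. The figure is a working value with limited support, so I will titrate if I can. If tethering rises well above buffer-only and Rab-free samples, the aliquots are worth keeping.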